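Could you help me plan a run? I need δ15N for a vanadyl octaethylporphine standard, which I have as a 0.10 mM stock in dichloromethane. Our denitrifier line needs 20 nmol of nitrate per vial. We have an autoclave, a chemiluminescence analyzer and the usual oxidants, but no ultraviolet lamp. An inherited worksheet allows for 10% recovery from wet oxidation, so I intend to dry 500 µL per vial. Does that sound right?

Dry 50 µL instead. Poor recovery looks inevitable for a water-insoluble film, but strongly alkaline persulfate converts nearly all of this compound's nitrogen without a lamp. Your 500 µL would give about 200 nmol of nitrate.

Look up the hydroxide concentration behind that worksheet. Decomposing 0.05 M persulfate consumes about 0.1 M hydroxide, and too little base is the likely, though unproven, reason for low yields.

1. Dissolve 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH per 100 mL, giving 0.05 M and 0.5 M.
2. Dry each aliquot completely in a combusted vial. With four nitrogens per molecule, your 5 nmol of pigment supplies 20 nmol N.
3. Add 1 mL of reagent, cap tightly, and autoclave alongside blanks, starting with 55 minutes at 120°C.
4. Measure nitrate and calculate yield as (nmol nitrate − nmol blank)/20. If it is low, check alkalinity first.

The evidence is limited to pure standards, so confirm recovery in your first vials and look for δ15N within about 0.4‰ of an elemental analyzer value.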